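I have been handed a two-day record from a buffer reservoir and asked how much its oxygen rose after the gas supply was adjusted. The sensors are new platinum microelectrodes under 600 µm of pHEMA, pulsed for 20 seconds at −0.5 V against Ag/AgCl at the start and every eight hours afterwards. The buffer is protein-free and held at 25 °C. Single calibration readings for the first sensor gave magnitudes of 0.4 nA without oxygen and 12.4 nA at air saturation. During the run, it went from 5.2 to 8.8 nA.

A growing current under thick pHEMA makes me check the pulse count. These electrodes can gain sensitivity when they are pulsed every few minutes for hours, accumulating hundreds of pulses. Here there were seven readings and two calibration points. At roughly 0.1% each, nine pulses amount to about 1%. That rate is only approximate, but even several times as much would be tiny beside a current increase of nearly 70%. I can use the ordinary two-point conversion.

First, I will confirm that the calibration and run values were extracted in the same way, as the mean magnitude over the last 5 seconds of the pulse. I will also confirm that calibration was done at 25 °C after the sensors had equilibrated.

Second, I subtract the zero from the air reading to get the span. For this sensor, that is 12.4 − 0.4 = 12.0 nA.

Third, I convert each reading using percent air saturation = 100 × (current − zero) / span. The start is 100 × 4.8 / 12.0, or 40%. The end is 100 × 8.4 / 12.0, or 70%.

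Fourth, I consider timing. The gel follows most of a change within about 40 minutes, which is short compared with eight hours, so I need no lag correction for this trend. I cannot describe brief events between readings, but nobody has asked about those. With no protein and a fixed temperature, I have no reason to adjust for fouling or warming either.

Fifth, I will convert the remaining sensors using their own calibrations, plot all seven time points, and give the mean change with its spread. If a concentration is wanted, I will multiply the saturation fraction by the oxygen content of this buffer in equilibrium with air at 25 °C.

For the first sensor, I will report that oxygen rose from about 40% to about 70% of air saturation. The schedule can stay as it is.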